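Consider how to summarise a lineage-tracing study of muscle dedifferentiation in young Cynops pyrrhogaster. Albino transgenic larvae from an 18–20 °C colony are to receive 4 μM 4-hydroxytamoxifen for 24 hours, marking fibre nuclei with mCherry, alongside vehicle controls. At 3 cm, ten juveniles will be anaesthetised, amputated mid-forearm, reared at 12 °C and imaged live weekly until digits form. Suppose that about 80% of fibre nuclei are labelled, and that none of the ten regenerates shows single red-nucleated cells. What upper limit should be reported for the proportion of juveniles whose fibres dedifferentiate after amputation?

Let's start with what turns zero out of ten into a limit: a responding animal has to be recognised as one. Fluorescent lineage tracing grew up in small, transparent animals, and it relies on light getting through, on the label surviving a change of cell identity, and on enough cells being marked. Our juveniles are albino with very thin forearms, so the optics are favourable. Recombination is permanent, so with the usual ubiquitous reporter promoter, a nucleus leaving its fibre should stay red.

Could the unlabelled 20% hide a response? If each responding animal released just one cell, we would miss a fifth of them, and our limit would rise by a quarter. But a response that contributes to a regenerate should involve many nuclei. With even three independently labelled nuclei, the chance that all are dark is 0.2 cubed, or under 1%. We therefore shouldn't divide an animal-level limit by 0.8.

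We should also ask whether 12 °C suppresses dedifferentiation that would occur at 18–20 °C. Cold certainly slows regeneration, so an early, fixed endpoint could mislead us. Here, though, we follow each limb until digits form, and the slower pace makes weekly imaging less likely to miss a stage. To change the reading, cold would have to shut off fibre dedifferentiation selectively while allowing blastema formation and patterning. That is possible, but 12 °C is within this temperate newt's natural range, and general slowing is much likelier.

So we can use the ordinary binomial calculation, setting (1 − p)¹⁰ = 0.05, which gives p = 0.259. We report that 0 of 10 juveniles showed detectable fibre dedifferentiation, with an exact one-sided 95% upper limit of about 26%, for 3 cm animals regenerating at 12 °C. If we prefer a two-sided 95% interval, it is 0–31%.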